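An enzyme purifier would assume that a highly active complex is a complete one. But formate hydrogenlyase, purified in oxygen-free gas containing hydrogen, keeps its hydrogenase activity while losing almost all of one loose subunit, possibly because hydrogen weakens its attachment.

Likewise, a complex treated with the cross-linker DSSO can be intact in solution and split on a native gel, possibly because electrophoresis separates a weakened interface. The mechanisms differ, but each procedure understates what was originally joined.

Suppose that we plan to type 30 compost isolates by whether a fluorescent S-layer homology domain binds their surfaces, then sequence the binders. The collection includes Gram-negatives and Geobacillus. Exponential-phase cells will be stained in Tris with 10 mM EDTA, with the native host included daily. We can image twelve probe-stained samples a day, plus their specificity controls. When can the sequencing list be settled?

The schedule rests on scoring cells in a condition that can pull them partly apart, where a broken association reads as none. EDTA stands in for the gas or the gel, and lipopolysaccharide and S-layers for the detachable parts. The host could remain bright while real binders were dropped from sequencing.

Such a domain can label untreated Geobacillus, and even Escherichia coli, yet miss both in EDTA, probably because the ligands lie in the disrupted layers. Every isolate therefore needs an untreated comparison.

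1. Allow six days per pass, each covering five isolates and the host in pairs.
2. Split every culture, including expected negatives.
3. Stain with about 0.16 µM probe for an hour at 37°C, with and without 10 mM EDTA, and wash twice.
4. Settle the list once all pairs are scored, including every isolate whose intact, untreated cells label specifically.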